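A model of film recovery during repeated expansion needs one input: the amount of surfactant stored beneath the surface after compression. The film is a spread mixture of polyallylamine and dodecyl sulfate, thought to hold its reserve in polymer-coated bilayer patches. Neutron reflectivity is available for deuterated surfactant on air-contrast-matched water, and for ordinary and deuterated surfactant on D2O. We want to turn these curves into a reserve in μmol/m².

Give each contrast its own volume fractions for the bilayer and the polymer beneath it, and allow both to be zero. The reason follows from how the curves arise.

Reflectivity in contrast c depends on each layer's scattering length density, ρ(c) = Σφᵢ(c)ρᵢ(c), where φᵢ is a component's volume fraction and ρᵢ is its scattering length density, corrected for proton exchange. Ordinary co-refinement assumes that φᵢ is independent of c. Yet each contrast is a separately assembled film, and equality for two values of c implies nothing certain about a third. Coverage of roughly 40% can become undetectable with deuterated surfactant on D2O.

Next, subtract the solvent. For one component in water, Δρ = φ(ρᵢ − ρwater). Against D2O, a 40% deuterated bilayer gives a magnitude near 0.15 × 10⁻⁶ Å⁻², while a 60% layer of a polymer like polyethylene imine gives about 2.5 × 10⁻⁶ Å⁻². Removing only the bilayer therefore changes little, and its polymer must be freed too. The procedure follows.

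1. Simulate every contrast from zero to beyond the expected coverage. Start the doubly deuterated case with only the monolayer and its bound polymer.
2. Share chain, headgroup and bound-polymer parameters, with equal moles of chains and headgroups.
3. Share the extended thicknesses and free their fractions. Accept this only if it clearly improves on complete sharing, and test it before adjusting bound polymer to suit one curve.
4. Calculate Γ = Σφd/(N_A V), with surfactant fraction φ, layer thickness d, Avogadro's number N_A and molecular volume V. Check it against the air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. Exceeding about 4.2 μmol/m² supports patches for that composition alone.
5. Subtract the fitted monolayer amount to obtain the reserve, labelled by composition.

A zero means no extended structures were resolved, and does not prove an empty reserve. Film variability or misassigned polymer could contribute, and an isotope effect is not established for polyallylamine. Use repeat films and ellipsometry on each composition before choosing the recovery model's input.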